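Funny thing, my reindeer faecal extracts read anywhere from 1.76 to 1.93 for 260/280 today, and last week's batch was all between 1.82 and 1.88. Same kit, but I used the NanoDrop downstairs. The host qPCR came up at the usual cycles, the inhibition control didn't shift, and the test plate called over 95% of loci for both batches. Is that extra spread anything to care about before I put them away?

No, that's nothing to care about, so go ahead and put them away. A range of 1.76 to 1.93 is normal for faecal extracts, and a different NanoDrop or blank can easily add that much spread, particularly at low concentrations. Your host qPCR, inhibition control and call rates test what matters, and all three say the DNA is fine.

There's no need to remeasure or clean anything up. Just note which instrument you used, and store them as usual, at -20 °C for routine use or -80 °C for the long term.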